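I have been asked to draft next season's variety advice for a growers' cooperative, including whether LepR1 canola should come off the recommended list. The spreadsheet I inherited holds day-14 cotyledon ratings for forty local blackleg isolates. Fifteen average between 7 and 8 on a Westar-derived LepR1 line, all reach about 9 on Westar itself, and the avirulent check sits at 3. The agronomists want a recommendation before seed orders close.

My advice depends on whether those fifteen are really virulent. A Westar background can weaken LepR1 enough for avirulent isolates to score this high. The check cannot reassure me, because the weakening differs between isolates.

I will retest all fifteen on Topas-LepR1 and plain Topas, alongside several avirulent references and a virulent one. With Topas above 8, scores around 2–5 on Topas-LepR1 will mean avirulence, and scores approaching the parent's will mean virulence. Until then, I will list them as undetermined and will not recommend dropping the gene on this evidence.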